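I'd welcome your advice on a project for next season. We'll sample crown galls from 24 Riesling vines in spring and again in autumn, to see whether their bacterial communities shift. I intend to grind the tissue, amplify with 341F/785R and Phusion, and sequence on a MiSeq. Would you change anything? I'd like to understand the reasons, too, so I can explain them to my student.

Change the reverse primer, or nearly every read will be grapevine, mostly chloroplast. Use one whose 3′ base fits bacteria but mismatches chloroplast, with a single phosphorothioate bond joining the last two bases. Check its SILVA coverage, allowing up to five mismatches outside the final five bases.

Organelles amplify because their rRNA genes resemble bacterial ones. The mismatch probably works by impeding extension. Phusion is known to remove terminal mismatches, and the bond blocks that on other templates, although its benefit for chloroplast is unconfirmed. Oddly, suppression in grapevine is known only with proofreading NEBNext mix and an apparently unprotected primer. The mix or cycling might limit editing, but that is unsettled and is no reason to skip the bond.

Results aren't uniform across labs, so first sequence three extracts and a blank with both pairs under matching conditions, counting each organelle and bacteria separately. That tells you whether it works, though not why. If chloroplast virtually disappears, expect roughly a third to nine-tenths bacterial reads, with mitochondria remaining. Then switch, and size the run from your poorest pilot extract.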